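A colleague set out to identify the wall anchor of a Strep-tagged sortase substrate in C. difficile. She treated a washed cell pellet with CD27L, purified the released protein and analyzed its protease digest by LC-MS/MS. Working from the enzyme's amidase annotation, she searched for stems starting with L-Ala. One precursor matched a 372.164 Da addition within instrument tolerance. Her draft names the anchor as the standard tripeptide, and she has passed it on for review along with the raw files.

The match supports a composition of one Ala, one Glu and one meso-diaminopimelate (mDAP), but the proposed order is probably wrong. Anchors from intact cells treated with CD27L can begin at D-Glu. A tetrapeptide that has lost L-Ala is an exact isomer of her tripeptide, and her search never offered that alternative. An annotation may reflect only homology, and washed cells still carry hydrolases.

She should first rebuild the candidate list so that every stem appears with and without L-Ala. It should allow D-Ala or Gly at position 4 and include dimers with one or both stems trimmed.

Masses are calculated from the peptide ending at the sorting-motif threonine, adding 71.0371 Da for each Ala, 129.0426 for Glu, 172.0848 for mDAP and 57.0215 for Gly. The priorities are positions 2–4 ending in Ala (372.164 Da), positions 2–3 (301.127 Da), their dimer (673.292 Da) and positions 2–4 ending in Gly (358.149 Da).

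The decisive step is to open the fragment spectra. Her assignment predicts losses of 71.037 and 200.080 Da. The trimmed stem predicts loss of N-terminal Glu (129.043 Da), leaving y ions shifted by 243.122 Da, and loss of C-terminal Ala (89.048 Da). Several ions must concur, and any that the protein's residues could explain should be discounted.

She should then verify attachment through mDAP by finding threonine-containing y ions at +172.085 Da. If the dimer is present, C-terminal loss of its sole alanine would support a 3→3 cross-link.

Finally, she should compare related species, which may elute together. Alanine-free forms would strengthen the case for trimming, while a form about 18 Da heavier that readily sheds the difference may just be a water adduct.

Meanwhile, the draft should provisionally show D-Glu first, mDAP second and D-Ala last, with stereochemistry described as inferred. This expectation has not been established across proteins or strains. Attributing the cut to CD27L itself would require a digest of purified, enzyme-free walls.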